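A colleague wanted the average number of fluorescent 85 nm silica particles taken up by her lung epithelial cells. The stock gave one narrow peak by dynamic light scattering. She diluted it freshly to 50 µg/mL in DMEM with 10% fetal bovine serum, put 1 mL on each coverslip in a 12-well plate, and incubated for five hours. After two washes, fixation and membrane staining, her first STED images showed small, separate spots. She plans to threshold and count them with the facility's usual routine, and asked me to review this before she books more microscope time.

Go ahead with the usual routine on the coverslips you already have.

This kind of counting breaks down when silica is applied without serum. Particles can then gather into micrometre-sized masses on membranes, however good the suspension looked by light scattering. Those masses saturate the detector and cannot be split into spots. Your particles met the cells in 10% serum, which prevents this at moderate doses, and your images show the expected separate spots. There is no reason to repeat the exposure.

1. Record the number concentration as N = C/(ρπd³/6). With mass concentration C of 50 µg/mL, density ρ of 1.8 g/cm³ and an electron microscopy diameter d of 85 nm, it is close to 9 × 10¹⁰ per mL. Call this the applied dose, since only about a quarter is predicted to reach the cells under 5 mm of medium.
2. Confirm membrane integrity by lactate dehydrogenase release from matching wells.
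3. Collect stacks through entire cells, using about 30 nm pixels and 130 nm steps.
4. Deconvolve the stacks, apply Otsu thresholds, and separate touching particle signals by watershed.
5. Fill each membrane outline and count the objects lying wholly within it. An average in the low hundreds would be unsurprising.
6. Report objects per cell, and list any particle estimates separately. At about 75 nm lateral resolution, most of your spots should be single particles. For a broader spot of width w, compare w/d for a chain, 0.91(w/d)² for a sheet and 0.74(w/d)³ for a sphere. These give only a rough range, because blur widens spots and bleaching hides faint ones.

Describe the result as five-hour uptake in the presence of serum. Experience with this procedure is limited, so look at a fresh test coverslip if you change the cell line or particle coating.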